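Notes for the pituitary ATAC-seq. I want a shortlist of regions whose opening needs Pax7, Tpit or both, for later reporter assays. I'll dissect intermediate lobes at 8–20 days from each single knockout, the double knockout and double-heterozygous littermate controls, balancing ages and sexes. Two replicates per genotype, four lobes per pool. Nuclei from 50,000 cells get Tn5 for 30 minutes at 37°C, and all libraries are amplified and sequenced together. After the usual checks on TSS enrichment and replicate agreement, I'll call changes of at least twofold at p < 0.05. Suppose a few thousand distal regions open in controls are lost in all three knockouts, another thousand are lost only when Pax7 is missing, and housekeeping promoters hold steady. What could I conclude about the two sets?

The obvious reading is that the few thousand regions lost in all three knockouts need both Pax7 and Tpit to be open, since removing either is enough to close them. The other thousand, lost in the Pax7 and double knockouts but retained in the Tpit knockout, need Pax7 and can stay open without Tpit. Steady housekeeping promoters argue against a general difference in nuclei quality or tagmentation.

Could the double-heterozygous controls distort this? One copy of each gene might leave some enhancers less accessible than in wild type. That would shrink the contrast with the knockouts, so I might miss some especially dose-sensitive regions. To create false losses, halving the dose would have to open thousands of sites that are normally shut, while removing either factor shut them again, which is implausible. The regions on my list are open in the controls, so one copy is evidently enough for them. The same baseline also serves every comparison, and the distinction between the sets rests on how the knockouts differ from one another. I don't need to add wild types for this shortlist.

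The straightforward reading holds: one set depends on both factors and the other on Pax7, as genetic requirements in this tissue, whether direct or indirect. I'll rank each set by effect size and replicate agreement, favour regions with the corresponding motifs, and test reporters with Pax7, Tpit, both and neither.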